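Fusing a bacterial regulator to a DNA-editing enzyme is meant to leave a heritable record of where it binds. With prolonged growth, however, the record can fade across its targets, probably because edited cells divide more slowly than their neighbours.

Yeast living on two overlapping halves of an essential gene can also lose their engineered state. Without selection for both halves' plasmids, whole protein can return overnight, probably through faster-growing recombinants. In both, multiplication appears to reward cells spared the cost of the experiment.

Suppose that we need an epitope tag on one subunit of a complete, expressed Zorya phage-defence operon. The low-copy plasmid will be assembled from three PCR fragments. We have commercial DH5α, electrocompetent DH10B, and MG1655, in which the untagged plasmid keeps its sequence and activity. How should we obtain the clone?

Forming a colony takes many generations. If active Zorya burdens the first host, a disabled operon gains the same edge as the repaired yeast gene, and the tag would seem to destroy defence. Neither an early harvest nor antibiotic offers a dependable cure, since the first colonies may already be defective and still resistant.

This is a precaution for Zorya, drawn from one BREX operon that returns mutated from DH10B but correct from direct transformation into its assay strain, ER2683.

1. Transform the reaction directly into MG1655, putting known tolerance ahead of efficiency.
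2. Run an untagged assembly alongside it.
3. Sequence several plasmids of each from end to end. Damage confined to tagged clones implicates the tag.
4. If both sets carry assorted lesions, try other hosts before screening further.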